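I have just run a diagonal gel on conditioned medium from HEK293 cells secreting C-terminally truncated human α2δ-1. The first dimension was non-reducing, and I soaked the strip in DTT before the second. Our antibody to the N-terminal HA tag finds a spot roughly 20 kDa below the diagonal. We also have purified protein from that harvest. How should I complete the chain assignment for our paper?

A quick assignment would label that spot free α2, although it is probably mostly uncleaved α2δ-1. Reduction can speed up the intact construct by this much, placing it below the diagonal without removing anything. HA detects both forms.

Reprobe with a δ-specific antibody, including the low-mass region. Signal in the large spot indicates that δ is still part of the chain. Then compare MALDI-TOF masses of your purified protein with and without DTT. Assign free α2 only if the spot lacks δ and the mass falls by about 11 kDa plus glycans.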